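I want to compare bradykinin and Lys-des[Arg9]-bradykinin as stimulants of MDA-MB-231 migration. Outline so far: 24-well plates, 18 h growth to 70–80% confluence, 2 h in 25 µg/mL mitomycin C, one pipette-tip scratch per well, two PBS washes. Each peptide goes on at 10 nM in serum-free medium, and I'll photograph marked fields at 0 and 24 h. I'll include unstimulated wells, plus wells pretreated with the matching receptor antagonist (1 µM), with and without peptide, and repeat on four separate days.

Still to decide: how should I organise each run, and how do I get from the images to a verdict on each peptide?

Faster closure than in unstimulated wells should mean more migration. Put every condition on each day's plate in triplicate, randomise positions, and keep antagonists present after washing (B2 for bradykinin, B1 for Lys-des[Arg9]-bradykinin). Measure open area blind, and calculate percentage closure as 100 × (initial area − final area)/initial area. Average the wells within each day, giving n = 4, and use ANOVA with day as a block.

Could kinin-driven division fill the gap instead? That would require many cells to escape arrest and divide within 24 h. However, two hours at 25 µg/mL is a strong mitomycin treatment, its DNA crosslinks persist after washing, and a mitogenic signal does not remove them. These cells need roughly a day or more to double even with serum, and here they have none. Division will contribute too little to matter.

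The migration reading therefore holds. Count a peptide as a stimulant if it raises closure above the unstimulated control across days, and assign the effect to its receptor if the antagonist removes that increase without reducing closure alone.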